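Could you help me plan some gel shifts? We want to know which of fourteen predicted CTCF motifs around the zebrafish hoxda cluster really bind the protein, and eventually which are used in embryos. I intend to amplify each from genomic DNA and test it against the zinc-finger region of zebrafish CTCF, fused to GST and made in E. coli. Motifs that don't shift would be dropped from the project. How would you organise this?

The main change I would make is to test full-length CTCF before dropping anything. With GST fusions of Drosophila CTCF, the 11 fingers leave some Bithorax complex sites unshifted even though an equal mass of the complete protein binds them. They do bind other sites, so a good control lane can accompany false negatives. That has not been established for zebrafish, but it is good reason to check.

1. Clone the entire zebrafish coding sequence as a GST fusion, and purify GST alone alongside it. The full-length fly protein is active from bacteria. Check yours for integrity on an SDS gel and for activity on a known vertebrate CTCF site.

2. Prepare radiolabelled probes of 150–250 bp for the fourteen motifs, the known site and an unrelated sequence.

3. Borrow the fly conditions to begin with. Use 0.2 μg of protein per reaction in PBS (pH 7.4) plus 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/μl poly(dI-dC). Allow 15 minutes at room temperature.

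4. Load a 3.5% native polyacrylamide gel in TAE, and give it 3 hours at 12 V/cm and 4 °C.

5. Accept a run when the known site shifts, the unrelated sequence stays free and GST alone does nothing. Then record each motif as bound in vitro or as not bound in this assay.

6. If you also make the finger construct, run an equal mass in adjacent lanes. Any probe that shifts only with the complete protein will tell you that your finger preparation misses sites too. Leave a motif on the list for as long as its only negative comes from the fingers.

7. Take the binders into chromatin immunoprecipitation at your embryonic stage of interest, because binding to naked DNA does not establish occupancy there.

Order primers for the whole coding sequence first, and let that protein decide which of the fourteen go forward.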